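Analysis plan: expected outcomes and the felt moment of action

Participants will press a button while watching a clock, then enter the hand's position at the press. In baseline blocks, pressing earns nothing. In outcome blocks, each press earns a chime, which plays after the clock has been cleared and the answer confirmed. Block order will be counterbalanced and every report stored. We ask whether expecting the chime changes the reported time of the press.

Baseline subtraction can mislead when an action and its outcome both occur before the judgment. Participants may then occasionally give the time of the wrong event, moving the mean by roughly the error rate times the delay. Such designs need trial-level comparison of false-report, null and causal-inference models.

Here the answer is confirmed before the chime plays, and the chime never coincides with a clock position. The press is the only event available to report in either condition. We will therefore use the ordinary comparison of means.

For each trial, we will subtract the actual press time from the reported time, allowing for wraparound on the dial. We will exclude trials with missing answers or logged equipment faults. Each participant's score will be their mean error in outcome blocks minus their mean error at baseline.

We will test these scores against zero with a two-sided t test and give the mean with its 95% confidence interval. A reliably positive score will indicate that presses are reported later when a chime is expected.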